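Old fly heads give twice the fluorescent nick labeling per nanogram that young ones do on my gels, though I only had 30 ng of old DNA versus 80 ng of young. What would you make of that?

I wouldn't call it an age effect yet, because the unequal inputs could produce the whole difference. Twice the signal per nanogram means your old band is about 75% as bright as the young one. Two equally bright bands would give an apparent 2.7-fold increase simply from dividing by 30 and 80.

There are three explanations to check first:

- A fixed background, from the gel or from dye carried along with the band, counts for more when divided by less DNA. CF680R-dUTP and some batches of Atto680-dUTP can contain fluorescent impurities that comigrate with DNA on agarose. Check your dye with a no-DNA reaction, and if it gives a band there, pass all reactions through P30 spin columns before loading. Subtract local background and a matched no-polymerase control before normalizing.
- The signal may level off with input, because enzyme or nucleotide is limiting or the detector is saturated. That would understate the young sample, so check for saturated pixels and work within the linear range.
- The DNA amounts may be wrong, since RNA and eye pigments can distort absorbance readings from head preps. Treat with RNase, measure with a fluorescent double-stranded DNA assay, and stain the gel after scanning to confirm loading.

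The quickest test is to dilute the young DNA and run both ages at 30 ng, with one master mix on one gel, each with and without polymerase. If the old DNA is used up, run the young at 15, 30, 50 and 80 ng. Should young DNA at 30 ng also give twice the signal per nanogram that it gives at 80 ng, you have reproduced the result with no age difference at all. A lightly DNase-treated sample will confirm that the assay can still respond to extra nicks.

If the difference survives at equal input, it is worth pursuing with at least three independent pools of heads per age, matched for sex and head number and extracted side by side. Look at the stained lanes for smearing, especially if the old heads yielded less DNA each, because nicks introduced during storage or extraction label just as well as those acquired in life.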